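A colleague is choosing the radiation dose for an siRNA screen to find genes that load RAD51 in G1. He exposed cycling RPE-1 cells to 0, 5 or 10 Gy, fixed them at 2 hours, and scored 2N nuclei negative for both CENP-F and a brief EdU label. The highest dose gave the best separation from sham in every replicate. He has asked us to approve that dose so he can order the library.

Nuclei reach his G1 gate by two routes. Some were in G1 during exposure. Others are daughters of cells hit in G2 or mitosis, which can divide within 2 hours even after 10 Gy. These daughters carry damage, yet have no CENP-F or EdU. Neither shams nor replicates reveal them, so his screen could end up ranking genes that alter checkpoint escape or division.

Before ordering, he should repeat the sham and 10 Gy conditions with vehicle and with nocodazole, present from 1 hour before exposure until fixation. The right concentration is the lowest that collects mitoses without anaphases or telophases in shams. He should exclude mitotic and 4N cells, score about 200 G1 nuclei per set in three experiments, and subtract each matching sham. Irradiated S/G2 cells must still form foci in the drug.

If the response survives, he has a G1 readout worth screening. If it shrinks, he should judge feasibility from the remainder. If it vanishes, the assay probably measures inherited damage, and the order should wait.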